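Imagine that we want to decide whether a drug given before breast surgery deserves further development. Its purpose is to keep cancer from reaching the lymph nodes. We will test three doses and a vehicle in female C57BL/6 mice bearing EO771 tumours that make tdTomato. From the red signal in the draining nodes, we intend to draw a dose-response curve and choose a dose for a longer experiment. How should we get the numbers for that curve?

Start by asking what would remain red if the drug stopped every cell from leaving the tumour. The primary would still be making tdTomato. In this model, that protein accumulates in the draining node on follicular dendritic cells, or FDCs, which form networks inside B-cell follicles. Their signal is similar for tumours that spread easily and tumours that barely spread. Macrophages in the subcapsular sinus contain some as well. Your curve could therefore level off well above zero, and you might abandon a useful drug or choose the wrong dose.

You may be tempted to keep only the CD45-negative signal. But despite their name, FDCs are stromal cells, and they are CD45-negative too. As for why they hold the reporter, antibody-bound immune complexes are the likely explanation, though that is unproven.

What I recommend has yet to be compared directly with bulk fluorescence or cytometry, but it goes as follows. First, collect nodes at the same primary tumour size in every dose group, so that smaller tumours do not pass for reduced spread. Write down the time since implantation, because it may now vary with dose. Second, fix each node and cryosection three levels or more, knowing that tiny deposits between levels can escape you. Third, stain with CD21/35 for the FDCs, IgD for the follicles and DAPI for nuclei.

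The fourth step makes the biggest difference. Throw out the web of red that follows the FDCs. Throw out the red inside macrophages too, using a macrophage marker when you need one. Fifth, count the intact, nucleated cells that are full of reporter and have no CD21/35. You will find them in the subcapsular sinus and sometimes further in.

Plot those counts against dose, and choose your dose from that curve.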